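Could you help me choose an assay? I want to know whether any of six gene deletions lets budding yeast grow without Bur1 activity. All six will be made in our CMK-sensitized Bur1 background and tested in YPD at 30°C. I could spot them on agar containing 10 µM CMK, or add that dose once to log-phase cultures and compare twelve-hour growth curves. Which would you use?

Your second option treats cells once and judges them many generations later. Living systems clear and replace things, so an effect can be over long before it is scored. Small clots injected into a rat's brain circulation, for instance, block vessels but can be gone the next day.

Here the block that may disappear is Bur1 inhibition. In liquid it can weaken within one cell cycle, probably because cells make new kinase while free drug dwindles. All six strains might then grow, and you would credit the deletions with bypassing Bur1.

Use the plates, where CMK can stop growth for days. Spot matched threefold dilutions, down to separate colonies, on 10 µM CMK and on 0.1% DMSO, and score after two to three days. Labs report mixed results, so check that the sensitized strain without a deletion stops while its unsensitized parent grows. For any follow-up in liquid, blot substrate phosphorylation at 15 minutes, or try redosing every 20–30 minutes and verify by blot.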